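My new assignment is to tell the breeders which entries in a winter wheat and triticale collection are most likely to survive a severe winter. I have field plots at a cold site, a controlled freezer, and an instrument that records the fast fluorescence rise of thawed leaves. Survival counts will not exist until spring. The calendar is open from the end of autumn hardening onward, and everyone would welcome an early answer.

I will wait for weeks of frost and sample shortly before spring growth. Newly hardened leaves would deliver a quicker ranking, but one only loosely related to survival.

Each entry supplies about ten unblemished leaves, bagged with ice. They go from 0 to −18 °C in darkness, remain four hours, and come back to 2 °C, moving 1.5 °C hourly. Following half an hour's dark adaptation at room temperature, I read Fo, F300 (300 µs), FJ (2 ms) and Fm.

With P = 1 − Fo/Fm, V = (FJ − Fo)/(Fm − Fo) and M = 4(F300 − Fo)/(Fm − Fo), hardier entries should show greater trapping (P × Fo), electron transport (P × Fo × (1 − V)) and reaction-center densities (P × V/M, multiplied by Fo or by Fm).

Before reporting, I need all four to correlate negatively with dissipation, Fo(1 − P), using entry means within each species and date. Otherwise, acclimation is probably incomplete and I resample later. That rule rests on limited evidence, so key selections still get regrowth tests.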